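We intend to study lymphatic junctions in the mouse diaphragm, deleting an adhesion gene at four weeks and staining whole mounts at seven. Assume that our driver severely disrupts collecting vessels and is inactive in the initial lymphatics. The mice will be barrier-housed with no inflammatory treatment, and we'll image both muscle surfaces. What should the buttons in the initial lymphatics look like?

Best answer: Their genotype alone won't tell you, because their only way out is through vessels you are wrecking. When the exit from a network fails, conditions can change all the way back to its entrances. Your initial lymphatics are those entrances, so assuming that they're normal risks overlooking part of the phenotype.

In juvenile ear skin, collector disruption can leave genetically spared capillaries with disordered buttons inside two weeks, with no inflammatory stimulus. Faulty flow is a plausible, unmeasured cause. I would suspect irregular buttons in your diaphragms too, though the tissue and gene differ.

To settle it, compare button length, spacing and orientation with matching blind-ended segments in identically treated Cre-negative littermates. If they differ, test the indirect explanation by confirming that the affected cells are unrecombined, that collectors deteriorate earlier, and that an intraperitoneal tracer drains poorly.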